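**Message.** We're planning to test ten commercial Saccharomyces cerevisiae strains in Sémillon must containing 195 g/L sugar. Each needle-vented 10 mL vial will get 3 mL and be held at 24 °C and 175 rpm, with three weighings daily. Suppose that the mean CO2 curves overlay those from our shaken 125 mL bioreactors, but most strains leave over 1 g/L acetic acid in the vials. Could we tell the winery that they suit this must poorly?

**Reply.** High acetic acid usually brings sugar stress to mind, but 195 g/L is an ordinary concentration for these yeasts.

I'd look harder at using a shallow, moving culture to predict a deep one. Much more of the liquid meets the headspace, and cells may respond by changing their side products while consuming their food at much the same average pace. Agreement on rate therefore cannot vouch for composition.

Your overlaid curves would establish only that the average kinetics transfer between two shaken vessels. The acid could still be much higher than a tank would give, and the winery might abandon perfectly good strains.

Shaking just 3 mL in these vials can drive acetic acid and acetaldehyde far above wine levels despite matching curves, probably through excess oxygen. You wouldn't guess that from shaken 5 mL fills, where acetic acid tends to drop. Both tend to replicate less well than 5 mL left static, the most repeatable setup tested.

Results from other labs are mixed, so check before advising anyone. Compare your setup with static 5 mL vials, using four strains and six replicates. Once sugar is below 1.5 g/L, compare acetaldehyde with the usual 20–80 mg/L and acetic acid with 0.2–0.6 g/L. If both are high only in the shaken vials, assess all ten strains in 5 mL without shaking.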